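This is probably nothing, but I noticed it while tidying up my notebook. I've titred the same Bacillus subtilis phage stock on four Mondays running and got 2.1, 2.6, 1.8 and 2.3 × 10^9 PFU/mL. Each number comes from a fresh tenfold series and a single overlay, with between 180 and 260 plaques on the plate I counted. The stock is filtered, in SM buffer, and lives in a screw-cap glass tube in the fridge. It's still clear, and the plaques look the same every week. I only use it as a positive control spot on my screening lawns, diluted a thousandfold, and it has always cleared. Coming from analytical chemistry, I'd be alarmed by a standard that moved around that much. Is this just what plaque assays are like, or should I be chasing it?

That's just what plaque assays are like, and yours are behaving well. There's nothing to chase.

Your four titres average 2.2 × 10^9 PFU/mL, with a coefficient of variation of about 15%. Counting roughly 220 plaques contributes about 7% from Poisson sampling alone, and serial pipetting and weekly differences in the lawn readily explain the rest. Most phage workers are content with agreement within twofold, and your numbers show no downward trend.

Carry on using the stock as you are, and label it about 2 × 10^9 PFU/mL. A 10 µL spot of your dilution holds around 20,000 PFU, so this scatter won't affect the control. You can drop to titring every few months, or sooner if the spot starts breaking up into separate plaques.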